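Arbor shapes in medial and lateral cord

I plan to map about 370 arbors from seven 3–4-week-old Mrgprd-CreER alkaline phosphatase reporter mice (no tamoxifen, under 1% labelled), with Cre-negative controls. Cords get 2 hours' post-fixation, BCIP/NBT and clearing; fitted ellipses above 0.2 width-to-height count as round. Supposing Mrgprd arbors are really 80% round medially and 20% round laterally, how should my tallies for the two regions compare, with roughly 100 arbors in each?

Let's treat each labelled arbor as a draw from its region. Background CreER activity switches on the reporter in an occasional neuron, and alkaline phosphatase then reveals that neuron's arbor. With about 370 arbors across seven mice, we have roughly 50 per cord, spread over many segments and both sides, so most should be separable.

Could such sparse labelling show us only the commonest shape and make the regions look strictly segregated? What governs that is the number of arbors we sample, however small a fraction of the population they are. If the minority shape makes up 20%, our chance of missing it in 100 independent draws is 0.8 to the hundredth power, or about two in ten billion. We should see around 20 minority arbors in each region.

We should also ask whether the draws are fair, since recombination without tamoxifen may favour neurons with stronger Mrgprd expression. To distort the tallies, that preference would have to track shape within a region. Even a twofold preference for round arbors would give us about 89% medially and 33% laterally, leaving the contrast obvious, and we have no particular reason to expect such a bias.

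Then we have the 0.2 cutoff. Clearing can shrink tissue, but uniform shrinkage leaves a width-to-height ratio unchanged. Modest uneven shrinkage or fitting error would move only borderline arbors, whereas erasing a 60-point difference would take wholesale misclassification.

So we should count about 80 round and 20 elongated arbors medially, and about 20 round and 80 elongated laterally. The binomial standard deviation is four arbors, giving rough 95% ranges of 72–88 and 12–28 round arbors, a little wider if mice differ. We should see a clear, roughly fourfold medial enrichment of round arbors, with both shapes present in both regions.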